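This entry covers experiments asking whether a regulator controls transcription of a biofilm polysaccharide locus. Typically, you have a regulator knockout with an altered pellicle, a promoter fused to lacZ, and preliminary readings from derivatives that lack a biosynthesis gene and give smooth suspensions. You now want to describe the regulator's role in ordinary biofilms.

A promoter's response to a regulator can depend on whether the cell makes the polysaccharide. A shared biosynthesis deletion therefore need not cancel out. Evidence is limited, so check your own system.

1. **Put the reporter in wild type, both single mutants and the double mutant.** Base conclusions on the matrix-intact pair, because an effect can nearly vanish there.
2. **Assay them together under biofilm conditions.** Shaking may hide effects.
3. **Homogenize entire cultures and compare aliquots.** Clumps distort readings. Miller units equal 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600). If clumps survive, lyse thoroughly and normalize every strain to lysate protein.
4. **Give fold and absolute changes for both backgrounds.** Ratios alone can flatter tiny differences. Compare fold changes using the interaction in a two-way ANOVA on log activity.
5. **Rebuild strains if only nonproducers respond.** This checks for secondary mutations. Call a persistent effect background dependent. Nonproducers can stand in when the backgrounds agree.
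6. **If producers barely respond, examine other matrix components with deletions and reporters.** The regulator may act elsewhere.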